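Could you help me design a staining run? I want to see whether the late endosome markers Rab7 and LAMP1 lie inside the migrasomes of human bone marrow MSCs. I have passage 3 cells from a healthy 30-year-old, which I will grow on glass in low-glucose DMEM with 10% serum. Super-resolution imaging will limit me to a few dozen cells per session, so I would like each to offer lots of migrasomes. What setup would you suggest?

The standard setup uses fibronectin, but it would leave you fewer migrasomes to inspect on each cell. After 24 hours, MSCs like yours have more on poly-L-lysine than on fibronectin, and more than on laminins, collagen IV or plain glass.

Give your coverslips 5 µg/cm² of poly-L-lysine, and make a matching set with 5 µg/cm² of fibronectin for the first experiment. Fix roughly 24 hours after plating. We can't yet say that this is the very best moment on poly-L-lysine, but on fibronectin, waiting until 72 hours loses migrasomes from the cells.

Before permeabilising, label with fluorescent wheat germ agglutinin to outline the swellings on fibres, forks and tips. Then stain for your endosome markers and TSPAN4, with fibronectin serving as the TSPAN4 positive control. On an ordinary microscope, count at least 50 cells per coating, and do it again with an independent culture.

Should you move on to uptake, chemoattraction or migration trails, use fibronectin there. For this localisation work, spend your super-resolution hours on the poly-L-lysine slides, returning to fibronectin if they prove no richer.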